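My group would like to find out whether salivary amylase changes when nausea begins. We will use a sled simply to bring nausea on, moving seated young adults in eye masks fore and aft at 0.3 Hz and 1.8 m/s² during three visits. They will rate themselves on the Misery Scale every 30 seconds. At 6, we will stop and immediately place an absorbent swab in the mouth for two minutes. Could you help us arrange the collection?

The usual approach treats a 6 as mild nausea with a quiet interval afterwards for sampling, but you cannot count on that interval. With repeated exposure to this motion, approximately a quarter of people retch or vomit on one or more visits within 30 seconds of that report. Your swab would be in their mouths at just that time.

1. Make vomiting part of the plan. Explain it in the consent documents, give each rider a bag, and keep gloves and cleaning supplies at hand. How often it happens per visit is uncertain, so cautiously allow spare time and materials for one visit in four.

2. Replace the swab with drooling into a tube, which leaves the mouth clear. Use the same method at baseline. Record collection times and any retching, and reject samples contaminated with vomit.

3. Rehearse the ratings in a pilot. Riders should say 6 as soon as they feel mild nausea, even between prompts. Give them a separate stop signal, and ask whether they are nauseated, yes or no, at every rating.

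4. Keep an attendant ready throughout. A run of unchanged scores can end in a sudden jump, so it is no time to leave and label tubes.

5. Watch each rider for five minutes once the sled is still. Then ask when the nausea first appeared and how severe it was at stopping. If it was already strong or came well before 6, teach the scale again and try stopping at the first yes. Whether that reduces vomiting remains an open question, and a quiet pilot would not settle it.

6. If retching comes within seconds of the first mild nausea, consider trying a cutoff of 5, or more cautiously 4. It might spare some riders, but your samples would then represent symptoms before nausea.

Since nausea is your subject, stop at 6, collect into tubes, and have a bag open before sampling starts.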